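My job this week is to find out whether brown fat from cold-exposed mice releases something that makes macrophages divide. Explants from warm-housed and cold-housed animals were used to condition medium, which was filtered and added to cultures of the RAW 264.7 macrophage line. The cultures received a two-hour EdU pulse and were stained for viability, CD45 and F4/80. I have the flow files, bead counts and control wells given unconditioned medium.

Before I call EdU in an F4/80+ gate macrophage proliferation, I want to know what else could be in the gate. In a digest of cold brown fat, it would include monocyte-derived dendritic cells, which share F4/80 and may supply much of the cycling signal. Macrophage numbers and labelling could then rise in different populations.

These wells contain a macrophage line, and the tissue contributed only filtered medium. There is no dendritic cell population to separate and no blood supply to bring in recruits. The usual analysis is right, and the existing stains are enough.

First, I will gate out debris, doublets and dead cells, then select CD45+F4/80+ events with consistent boundaries across the samples. I will note viability as I go, since spent medium can stress a culture.

Second, I will set the EdU threshold on cells that received no EdU but went through the detection reaction. For each well, the labelled fraction is the number of EdU-positive gated cells divided by all gated cells.

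Third, I will calculate live cells per well by dividing cell events by bead events and multiplying by the number of beads added, allowing for any portion of the well that was not sampled. This shows whether extra DNA synthesis comes with extra cells.

Fourth, I will average the technical wells for each donor mouse, because the donor is my independent replicate. I will compare cold-conditioned with warm-conditioned medium, give the difference with a confidence interval, and show unconditioned medium as the baseline.

If labelling and cell number are both higher with medium from cold tissue, I will report that it supports greater proliferation of these macrophages in culture. If neither changes, I will report no detectable effect under these conditions. I can start on the files this afternoon.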